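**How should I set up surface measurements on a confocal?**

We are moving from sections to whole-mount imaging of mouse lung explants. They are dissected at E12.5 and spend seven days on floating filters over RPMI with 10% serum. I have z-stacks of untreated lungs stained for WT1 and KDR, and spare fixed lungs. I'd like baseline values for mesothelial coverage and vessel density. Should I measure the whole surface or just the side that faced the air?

**Best answer**

Your stacks arise from antibodies binding whatever proteins the cells express after a week in culture, which can differ from what they expressed in the embryo. In such explants, WT1, ALDH1A2 and KDR can lose their normal patterns without any treatment. Optical sectioning cannot fix that, and neither can choosing the air-facing side. A coverage measurement could make healthy lungs look stripped.

Process uncultured E14.5 lungs together with several independent day-seven controls, using one whole-mount protocol. If the fresh lungs stain correctly and the explants do not, suspect a culture effect. Keep only markers that repeatedly label the right structures. For vessels, try EMCN, which tends to remain usable when KDR fails.

Unless WT1 passes, report the mesothelium as not assessable and calculate no coverage. Adding ALDH1A2 is no safeguard. Finally, run coded controls through your analysis, and revise it if it flags them.

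The evidence is limited and qualitative, so your own controls should decide. Missing signal does not tell you whether the cells are gone.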